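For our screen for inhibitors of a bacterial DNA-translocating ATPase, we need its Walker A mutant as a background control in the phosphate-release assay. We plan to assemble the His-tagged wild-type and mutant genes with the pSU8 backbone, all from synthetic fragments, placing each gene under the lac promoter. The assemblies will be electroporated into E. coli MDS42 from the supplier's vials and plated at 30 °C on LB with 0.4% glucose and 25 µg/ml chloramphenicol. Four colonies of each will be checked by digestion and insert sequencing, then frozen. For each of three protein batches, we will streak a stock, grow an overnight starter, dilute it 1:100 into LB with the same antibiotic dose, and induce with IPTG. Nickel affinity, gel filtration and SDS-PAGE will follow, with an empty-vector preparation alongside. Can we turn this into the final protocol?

Synthetic fragments arrive unmethylated, which would matter in a host with active EcoKI, but MDS42 lacks that restriction system. It also lacks the insertion sequences that often disrupt burdensome genes. The lac promoter uses the host polymerase, so we need no separate expression strain.

Either protein could interfere with host DNA, and the Walker A mutant might bind without moving on. The modest copy number of pSU8, glucose and 30 °C all reduce that risk while we recover clones. Glucose would also dampen induction, but it is absent from our expression medium. Some leak in the overnight starter is possible, although nothing here suggests severe toxicity, and restarting each batch from a verified stock gives variants little time to spread. A serious problem would probably show as poor yield or inconsistent wild-type activity across the three batches.

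Chloramphenicol inhibits translation, but 25 µg/ml is routine for this kind of plasmid. Its resistance protein can bind nickel and, as a trimer of about 75 kDa, might accompany our target through gel filtration. It does not hydrolyse ATP, however, so it should add no signal. Nickel resin can also retain host ATPases, and those could release phosphate at levels invisible on a gel. Gel filtration should remove much of that contamination, while the empty-vector preparation reports what remains in the equivalent fractions.

The mutant could retain slight activity or bring along a chaperone, but either would appear as signal above the empty-vector preparation. Both proteins carry the His tag, and serious interference from it would be evident as weak wild-type activity. The comparisons already planned should therefore expose the plausible ways our background could mislead us.

We can adopt this as the final protocol as written and order the fragments.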